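Chromatin immunoprecipitation is meant to measure a protein's binding to chromosomes, for example after helper proteins are removed. But removing the helpers CBP and p300 can boost production of an introduced protein, possibly concealing weaker binding. In general, an intervention may change the supply of signal along with the behaviour being tested.

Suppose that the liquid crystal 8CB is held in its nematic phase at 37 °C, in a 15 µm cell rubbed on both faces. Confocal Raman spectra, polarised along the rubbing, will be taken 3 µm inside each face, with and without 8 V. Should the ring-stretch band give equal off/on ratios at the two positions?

Here too the intervention governs the supply of signal, so equal behaviour need not give equal readings. Collected light corresponds to protein abundance, and orientation to binding. Switching changes the refractive index and disturbs the focus, and the two positions lie beneath different thicknesses of switched material. By analogy with 5CB, suspect unequal ratios, inflated wherever more light is lost and easily mistaken for unequal anchoring.

Protein levels must be matched experimentally, since binding can saturate, but an optical factor can be divided out. Find an 8CB band that stays constant as the polarisation rotates on a uniformly aligned, untwisted sample. The 625 cm⁻¹ band used for 5CB suggests where to look. Normalise every spectrum to the verified band before taking off/on ratios. If the gap was optical, it should disappear.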